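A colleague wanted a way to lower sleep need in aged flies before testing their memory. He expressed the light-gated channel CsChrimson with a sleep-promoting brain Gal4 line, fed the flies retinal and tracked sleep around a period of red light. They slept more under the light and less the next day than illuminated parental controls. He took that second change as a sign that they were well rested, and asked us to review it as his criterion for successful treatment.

The criterion is premature. Red light also activates any ventral nerve cord neurons that the driver labels. Those could reduce next-day sleep even though brain neurons induce the sleep, so his flies need not be rested at all. Parental controls cannot distinguish these sources.

He should repeat the experiment with and without tsh-Gal80, which represses cord Gal4, including matching parental controls. Age, sex, retinal and lighting should stay the same. Reporter images taken at identical settings must show that the cord loses signal and the brain target keeps it.

For illumination and the following day separately, he should subtract the controls' change from baseline from the experimental flies' change, then test whether Gal80 alters each difference.

Comparable induction without the later loss would mean that the loss needs tsh-expressing cells and cannot certify rest. Survival of both would leave homeostasis possible but unproven. Loss of both would tie neither to the brain target alone. The precedent is a single heat-activated driver, so this remains a hypothesis to check with light.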